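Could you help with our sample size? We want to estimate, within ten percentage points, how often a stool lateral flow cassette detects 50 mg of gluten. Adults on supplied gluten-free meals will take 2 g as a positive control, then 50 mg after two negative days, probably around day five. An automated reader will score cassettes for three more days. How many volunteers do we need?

Faint lines usually invite disagreement between observers, but your reader takes care of that. Before counting volunteers, notice that one exposure begins as soon as the signal from another disappears. If a signal comes and goes, its late appearances are added to the next exposure's score, and recruiting more people only makes that biased figure more precise.

Here the positive control could make the cassette look more sensitive than it is. With ELISA, peptides from a gram-scale dose can resurface a week or more later, after several negative days, at levels typical of a new small dose. Negative stools therefore don't establish washout, and a positive that fits both doses can't be confidently assigned. A less sensitive cassette may catch fewer rebounds, so for your device this is a suspicion to test.

If you keep this order, add a group given only the 2 g, with identical sampling times and the same two-negative-day rule. With their positive rate as c and the main group's as q, estimate true detection as (q − c)/(1 − c), assuming independence. It is cheaper to give 50 mg first, after more than a week gluten-free plus negative stools, and move the control to about four days later. For that design, roughly 100 volunteers gives your precision at 95% confidence.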